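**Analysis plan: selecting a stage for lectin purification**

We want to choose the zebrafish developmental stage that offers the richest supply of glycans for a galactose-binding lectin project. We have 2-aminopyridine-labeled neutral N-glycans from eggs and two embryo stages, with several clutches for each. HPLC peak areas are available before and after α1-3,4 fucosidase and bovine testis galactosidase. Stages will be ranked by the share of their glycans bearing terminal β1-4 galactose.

We will not rank stages by shifted area alone. Zebrafish glycans can carry a Galβ1-4Gal cap that withstands this galactosidase and blocks the fucosidase, even when ordinary controls work. The stage richest in capped glycans could therefore appear poorest. No established miss rate exists to correct for this.

Every peak will first receive an LC-MS composition. Hexoses exceeding three core mannoses plus one galactose per antenna will prompt MS/MS for a Hex2HexNAc1dHex1 fragment, since extra mannose could also explain them. Linkage will be assigned with a β1-4-specific galactosidase validated on known Galβ1-4Gal, alongside inactive-enzyme controls. Suspected caps will receive that enzyme, fucosidase and galactosidase again, with each loss checked. Authentic standards or methylation analysis and NMR are the fallback.

Peaks will count as present with linkage evidence, absent when positively excluded, and otherwise "resistant, unresolved."

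For each clutch, the lower bound is present area divided by total area. The upper bound adds unresolved area to the numerator. If the ranking depends on unresolved peaks, we will identify them before choosing a stage.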